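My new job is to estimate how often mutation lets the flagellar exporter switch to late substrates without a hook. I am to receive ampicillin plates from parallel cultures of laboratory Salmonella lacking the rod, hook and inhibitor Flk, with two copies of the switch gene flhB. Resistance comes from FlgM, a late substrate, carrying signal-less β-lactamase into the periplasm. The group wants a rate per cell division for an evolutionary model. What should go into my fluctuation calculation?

Raw colony counts would give me the rate of becoming resistant by any route. In this strain that includes secY mutants, which survive without flagellar export, so I would hand the modellers an inflated number.

Could I just halve the counts? No. Those mutants can be about half of colonies picked by size, but that leaves their overall share uncertain. I need a random sample from each plate, or every colony where there are few.

I'll delete the pore gene fliP in each sampled isolate and test it on ampicillin again. Any that still grow come out of the tally. I'll map and sequence the others, starting with flhBAE and fliE–fliR. Changes in fliP, fliQ or fliR belong in my count, because these pore mutants do use the flagellar route. They even require the ruler protein FliK, though there is no hook to measure.

For each culture, my estimated flagellar count is total colonies multiplied by the fraction of tested isolates that lose resistance. I'll fit the rate to those corrected counts and include the sampling error in its interval.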